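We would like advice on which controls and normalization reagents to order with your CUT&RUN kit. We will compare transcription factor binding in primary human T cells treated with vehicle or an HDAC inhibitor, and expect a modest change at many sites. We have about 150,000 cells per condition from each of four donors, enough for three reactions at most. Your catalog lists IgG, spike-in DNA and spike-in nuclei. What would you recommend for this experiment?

I would order the spike-in nuclei and IgG, and skip the spike-in DNA. A modest shift at many sites can disappear when libraries are normalized to read depth, so you need an external reference. Nuclei go through binding, digestion and release with your cells, whereas DNA added at the stop step only tracks purification and library preparation.

Add the same number of nuclei per counted cell before bead binding and splitting, using one lot and aiming for roughly 5% of reads. Check whether they need their own antibody, since yours may not recognize them. Count carefully after treatment, because counting errors will look like binding changes.

For each donor and condition, run two transcription factor reactions and one IgG at 50,000 cells each, making 24 reactions. Keep IgG for both treatments, as HDAC inhibition can alter background cutting. Process each donor's samples together and analyze them as four pairs, combining the technical duplicates.

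First, test your antibody on spare T cells at this input, with H3K4me3 as a positive control, and confirm that the inhibitor leaves viability high. If the factor's signal is weak, use one 100,000-cell reaction in place of the duplicates. Spike-in DNA is a reasonable fallback if the nuclei prove incompatible, though small global changes will be less certain.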